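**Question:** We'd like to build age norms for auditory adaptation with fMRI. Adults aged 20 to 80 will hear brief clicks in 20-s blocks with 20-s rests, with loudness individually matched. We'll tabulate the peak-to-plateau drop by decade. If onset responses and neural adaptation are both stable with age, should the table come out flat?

**Best answer:** Most readers will wonder whether older listeners hear the clicks as well, but your loudness matching addresses that.

I'd look instead at taking a measurement while earlier responses are still unwinding. Their aftermath becomes part of the score, and populations with different aftermaths get different norms. Think of green monkeys, whose intact guts look damaged against macaque standards, possibly because the stain also registers bacterial material held by immune cells.

Each click leaves a BOLD undershoot, and these stack up to depress the plateau. Any decade with shallower undershoots will show a smaller drop, which your table would mislabel as weaker adaptation. So it may not be flat, even under your assumptions.

Tabulate the post-block offset at 26–30 s beside the peak at 4–6 s and plateau at 12–20 s. Check whether it changes with age, then compare plateaus in younger and older people matched on offset. Treat an age trend as evidence about adaptation only if it survives with peaks and offsets comparable, judged by confidence intervals.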